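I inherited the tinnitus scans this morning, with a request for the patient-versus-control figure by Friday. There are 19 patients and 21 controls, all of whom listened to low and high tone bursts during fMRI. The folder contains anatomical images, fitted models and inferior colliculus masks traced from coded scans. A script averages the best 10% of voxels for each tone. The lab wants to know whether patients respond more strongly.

I should add a template outline and vary outline and voxel selection separately. An increase from this script could vanish with a template and fixed voxels. The evidence is thin, but outlines seem to matter most and can move patients more than controls.

I'll declare my primary analysis, then run both masks with both top-10% rules: per-tone t-statistics and a single omnibus F-test. I'll plot all four group differences with confidence intervals and compare traced-minus-template values between groups. Unless direction and rough size hold across outlines, my caption will say "method-dependent."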